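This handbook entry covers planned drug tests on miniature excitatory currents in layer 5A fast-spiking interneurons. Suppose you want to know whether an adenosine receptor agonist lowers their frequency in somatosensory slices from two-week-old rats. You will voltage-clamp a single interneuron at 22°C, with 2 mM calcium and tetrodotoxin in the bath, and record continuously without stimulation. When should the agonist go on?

Miniature currents arise when terminals from many neurons release transmitter spontaneously. That matters for timing. In paired recordings from rat somatosensory slices, a patched, repeatedly fired layer 5A pyramidal cell increases its release onto a fast-spiking partner, nearly doubling the response over 20–30 minutes, so drugs must wait for a plateau. Whether washout by the pipette or repeated firing is responsible remains open, but your presynaptic cells experience neither. Follow the standard procedure.

1. Let the interneuron settle for about five minutes after break-in, so that the pipette solution can equilibrate.
2. Record five minutes of baseline. A half-hour delay is unnecessary because there is no recorded presynaptic cell to wait for.
3. Apply agonist or vehicle for ten minutes, so that the bath exchanges fully. Track access resistance as usual, because a rise makes small events harder to detect.
4. Use one detection threshold throughout, so that counts are comparable. Report frequency and amplitude at the end of treatment relative to the early baseline.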